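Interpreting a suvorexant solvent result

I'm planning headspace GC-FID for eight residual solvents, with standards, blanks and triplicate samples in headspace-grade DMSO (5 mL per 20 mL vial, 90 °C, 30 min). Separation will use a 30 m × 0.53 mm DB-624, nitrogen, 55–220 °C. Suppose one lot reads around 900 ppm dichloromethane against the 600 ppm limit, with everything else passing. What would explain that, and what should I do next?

I need to ask whether anything could add at least 300 ppm of apparent dichloromethane to just one lot. Heated DMSO can give dimethyl sulfide and other small volatile peaks, and an FID cannot tell me their identity. But 90 °C for 30 minutes is mild for headspace-grade DMSO, and a DB-624 should normally separate dimethyl sulfide from dichloromethane. Any diluent background would also appear in my blanks and other lots. For this explanation to work, this lot would have to promote decomposition and the product would have to coelute, supplying a third of the peak. That seems unlikely.

Could the dissolved drug change the headspace response? At ordinary sample loadings, the liquid is still overwhelmingly DMSO, so samples and standards should partition similarly, nowhere near 50% apart. Evaporation of dichloromethane while preparing standards would also inflate the result, but I would have to lose a third of it, which an independently prepared check standard would reveal.

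With clean blanks and acceptable standards, I would read this as real residual dichloromethane, most likely from incomplete drying or solvent trapped in the crystals. The other solvents passing is consistent with that, since they enter at different steps and have different limits. I would hold the lot and open an out-of-specification investigation, reviewing the retention match, integration and calibration, and using GC-MS if the peak's identity is in question. Unless that finds a laboratory error, the lot fails the 600 ppm limit. I would then review its drying records, redry it or recrystallise if the solvent is trapped, and retest.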